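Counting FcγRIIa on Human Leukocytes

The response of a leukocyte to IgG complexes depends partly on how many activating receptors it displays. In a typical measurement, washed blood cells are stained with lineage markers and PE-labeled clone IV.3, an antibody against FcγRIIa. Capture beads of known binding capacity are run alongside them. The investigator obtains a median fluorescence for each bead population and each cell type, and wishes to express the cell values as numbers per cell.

Most people would first saturate with IV.3 and read off the bead curve. Saturating IV.3, however, also binds FcγRIIb. Monocytes and neutrophils are little affected, but basophils, with roughly ten times more IIb than IIa, can be badly overcounted. Dilution sacrifices saturation, while Fc block and background subtraction leave the cross-reaction intact.

Every FcγRIIa tube therefore needs a specific pre-block. To fresh cells on ice in azide buffer, add a validated Fc block, then unlabeled aglycosylated anti-FcγRIIb 2B6 (N297Q) at 10 µg/mL for about 15 minutes. Without washing, add gating antibodies and IV.3, titrated to saturate both cells and beads. After about 20 minutes, wash cold.

Fit log capacity against log fluorescence for beads stained at the same concentration. Convert the cell signals and subtract the converted fluorescence-minus-one value. Report binding sites, which may undercount receptors up to twofold.

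Laboratories differ on this cross-reactivity, so verify locally that 2B6 reduces B-cell staining to near background while sparing monocytes. Raise its concentration if B cells remain positive.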